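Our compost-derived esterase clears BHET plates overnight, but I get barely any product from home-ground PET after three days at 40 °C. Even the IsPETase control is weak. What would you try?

I'd change the substrate first. With IsPETase also weak, your PET is probably too crystalline, especially if it came from bottles, and grinding won't fix that. Run both enzymes on bought amorphous film alongside your powder. Try a 6 mm disc in 500 µL of 100 mM phosphate, pH 8, with 50, 200 and 500 nM enzyme at 30 and 40 °C. Include enzyme-free blanks, and measure terephthalic acid, MHET and BHET by HPLC at 24 and 72 hours.

- If film works and powder doesn't, it's the substrate. Switch to clear thermoformed PET packaging, or melt yours and quench it in ice water, then grind cold to below 0.5 mm.
- If IsPETase works only at 30 °C, it was dying, as the wild type often does at 40 °C. Keep it cooler or use FAST-PETase.
- If IsPETase fails throughout, check the stock on BHET and your detection with standards. Remove solids before acidifying, and dilute in methanol so terephthalic acid stays dissolved.

If only your esterase fails on film, it may simply be a BHET hydrolase, as many plate hits are. PET nanoparticles make a sensitive last test. Failing that, try pairing it with IsPETase, since it could still be useful if it converts MHET to terephthalic acid.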